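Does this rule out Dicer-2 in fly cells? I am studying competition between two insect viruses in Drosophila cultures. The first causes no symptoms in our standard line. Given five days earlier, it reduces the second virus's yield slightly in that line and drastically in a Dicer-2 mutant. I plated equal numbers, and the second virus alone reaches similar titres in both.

Not yet. Without Dicer-2, your symptomless virus may be wrecking the cells, and the resulting low yield could hide loss of the normal interference. Neither equal plating nor the second virus alone tests this.

Give each line only the first virus and follow it through harvest day by microscopy and MTT. Calculate 100 × infected signal / mock signal within each line. Comparable health would support Dicer-2 being dispensable, whereas sicker mutants leave the question open. This warning rests on limited mosquito cell evidence, so measure it in your flies' cultures.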